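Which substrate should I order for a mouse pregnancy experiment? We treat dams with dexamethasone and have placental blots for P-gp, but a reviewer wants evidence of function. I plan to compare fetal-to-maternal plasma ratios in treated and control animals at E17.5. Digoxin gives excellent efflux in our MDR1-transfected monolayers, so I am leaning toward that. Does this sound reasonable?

Order paclitaxel. Your monolayers lack a key feature of mouse placenta, where P-gp lies between two syncytial layers linked by connexin26 channels. Digoxin is slim and crosses membranes slowly, so it probably travels through those channels and avoids the transporter. Expect even complete P-gp loss to move its ratio by less than half. Paclitaxel is lipophilic and wider than the roughly 1.4 nm pore, giving you around a sevenfold range at E17.5.

Infuse about 3 µg/h subcutaneously for 48 hours, confirm that concentrations have levelled off, and sample both plasmas at matched gestational age. Your assay should reach 0.2 ng/mL.

Paclitaxel binds heavily to protein, so run equilibrium dialysis on maternal and fetal plasma from both arms. Then compare this quantity:

Unbound ratio = (fetal concentration × fetal unbound fraction)/(maternal concentration × maternal unbound fraction).

A value below one does not by itself establish P-gp activity. Add knockout or inhibitor controls, and measure labyrinth MDR1A and MDR1B. The channel explanation has not been tested by blocking the junctions, so let those controls confirm your probe's sensitivity.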